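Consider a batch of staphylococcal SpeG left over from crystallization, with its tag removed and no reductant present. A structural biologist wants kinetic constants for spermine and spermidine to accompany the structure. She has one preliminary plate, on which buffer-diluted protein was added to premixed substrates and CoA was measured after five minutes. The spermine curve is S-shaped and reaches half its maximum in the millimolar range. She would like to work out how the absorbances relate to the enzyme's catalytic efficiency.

Each acetyl transfer releases one CoA, so calibrated absorbance divided by time gives an average rate. That equals a steady-state rate only if the enzyme's condition stays constant.

However, polyamine also binds between SpeG subunits, ordering a loop and altering assembly. Suppose this primes a fraction f of the enzyme. At polyamine concentration S,

v = f·v_primed(S) + (1 − f)·v_unprimed(S).

After polyamine-free dilution, f may start small and grow faster in wells with more substrate. Both f and v_primed then rise with S, so their product can be sigmoidal even when v_primed is hyperbolic. Efficiency can appear roughly a thousandfold too low. It follows that she should preserve polyamine exposure, let f settle, and only then supply acetyl-CoA.

1. To preserve exposure, store 100 µg/mL enzyme at −80°C with 4 mM test polyamine in albumin-free buffer containing 70 mM Bicine pH 8.0, 40 mM NaCl, and 0.01% Triton X-100.
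2. Maintain 0.4 mM polyamine in the working stock, with 40 nM monomer for spermine or 100 nM for spermidine.
3. Dilute twentyfold into double-strength polyamine solutions, covering up to 1.5 mM final. Carryover adds about 400/40 = 10 µM to S.
4. To let f settle, pre-incubate 50 µL portions until further waiting leaves rates unchanged.
5. Initiate with 50 µL of 2 mM acetyl-CoA in 70 mM Bicine pH 8.0 at 22°C. At 400 turnovers per second, 1 nM enzyme could consume 120 µM in five minutes, so reduce time or enzyme toward 10% consumption.
6. Add 100 µL of 6 M guanidine-HCl, then 100 µL of 0.4 mM DTNB with 1 mM EDTA, both in 100 mM Tris pH 8.0. Measure at 405–412 nm against enzyme-free blanks and thiol standards.
7. Fit v = Vmax·Sⁿ/(Kⁿ + Sⁿ) and compare with n = 1, for which efficiency is Vmax/([E]·K), with [E] the monomer concentration. Expect half-saturation, K, at tens of micromolar, with spermine hyperbolic and spermidine near n = 2.

This mechanism is unproven, and other assay conditions may contribute. She should test primed and unprimed enzyme under matched conditions and report each addition order.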